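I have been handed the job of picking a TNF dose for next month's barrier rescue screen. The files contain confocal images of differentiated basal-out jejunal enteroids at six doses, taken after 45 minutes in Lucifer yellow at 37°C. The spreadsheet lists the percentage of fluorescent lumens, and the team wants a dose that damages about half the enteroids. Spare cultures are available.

I can't fit those percentages as damage. Healthy lumens can accumulate this dye, probably through apical BCRP, so my curve could run backward. Findings vary between labs, so I'll first check loading in our untreated cultures.

I'll preload with 100 µM at 37°C for about 30 minutes, then follow R, lumen over bath intensity, for 90 minutes with calcium present. Intact means loading, keeping R(t)/R(0) steady, and dimming after 30 minutes of excess EDTA. Untreated and EDTA controls will set my cutoff. I'll choose the dose from retention failures, listing lumens that never load as ambiguous.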